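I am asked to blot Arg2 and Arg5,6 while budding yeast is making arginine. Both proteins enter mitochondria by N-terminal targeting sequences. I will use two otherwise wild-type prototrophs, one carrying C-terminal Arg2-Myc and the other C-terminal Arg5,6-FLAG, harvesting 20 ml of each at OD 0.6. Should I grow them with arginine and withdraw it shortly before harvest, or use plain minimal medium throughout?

The obvious worry is a masked import signal, but the tags lie at the opposite end. More interesting is that I am labelling two members of one assembly. Attachments can change molecular contacts, as when a capture tag makes an RNA-binding probe collect unrelated transcripts, probably through weak stickiness.

C-terminal tags on Arg2 and Arg5,6 can together cause arginine auxotrophy, depending on genotype, even though cleavage should leave Arg2's kinase partner untagged. Probably the assembly tolerates only one disturbance. But that requires both tags in one cell, and each of my strains has just one, which is tolerated.

Adding arginine would only repress the pathway I want to observe. I will grow both strains in plain minimal medium throughout and harvest at OD 0.6.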